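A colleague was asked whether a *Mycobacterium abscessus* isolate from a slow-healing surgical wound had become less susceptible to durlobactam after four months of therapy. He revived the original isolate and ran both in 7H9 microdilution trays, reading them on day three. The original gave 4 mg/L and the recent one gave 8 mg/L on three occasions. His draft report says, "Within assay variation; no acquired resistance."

That conclusion should wait for agar dilution. In laboratory strains, durlobactam resistance from PonA1 loss can shift broth MICs just this little while raising agar MICs more than sixteenfold. Repeating the trays cannot expose it. He should spot both isolates and a susceptible reference on 7H10 containing twofold dilutions from 1 to at least 128 mg/L, then read after five days. A recent-to-original ratio of four or more, reproduced independently, indicates reduced susceptibility. For now, the report should say, "Broth testing cannot exclude acquired resistance."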